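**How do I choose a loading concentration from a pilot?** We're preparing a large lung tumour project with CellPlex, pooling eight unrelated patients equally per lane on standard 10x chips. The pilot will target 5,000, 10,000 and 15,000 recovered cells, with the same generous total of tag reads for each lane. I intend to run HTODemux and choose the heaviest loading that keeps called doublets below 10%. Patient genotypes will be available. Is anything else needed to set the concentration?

Validate the doublet calls before choosing from them. With these cells and tags, HTODemux labels more and more singlets as doublets once tag depth exceeds an optimum, as does GMM-Demux. Your lightest lane also gets three times the reads per cell of your heaviest. You could end up with a distorted loading curve and pay for lanes you don't need.

1. Fix the cell barcode list for each lane, and make count tables from 1%, 10%, 50% and 100% of its tag reads.

2. Run HTODemux and either CellBouncer's demux_tags or deMULTIplex2 on every table, then plot doublet fraction against counts per cell. This is the step that matters most. The droplets are identical throughout, so a continuing rise with one caller while the other flattens is technical.

3. Call doublets independently from genotypes. Check that the alternative finds those droplets and doesn't leave too many cells unassigned. Missed doublets would tempt you to overload, and deMULTIplex2, for all its overall accuracy, catches them no better than other programs.

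4. Don't substitute whichever tool reports the lowest rate. Both hashSolo and hashedDrops with confident.min=0.5 can let more than half of real doublets through, while default hashedDrops can assign almost no singlets in noisy data. If you're tied to HTODemux, try thinned counts or a stricter threshold, and see whether agreement with genotypes improves.

5. For orientation, calculate D × (1 − Σp²), where D is 0.8% per 1,000 recovered cells and p is each patient's share. Your lanes give 3.5%, 7% and 10.5%. Actual rates can exceed twice these values, so give the genotypes priority.

6. Budget production reads where assignments stop improving. That is often around 100 tag counts per cell, perhaps more for a noisy library.

Then apply your 10% limit to the validated calls, and use the highest concentration that meets it.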